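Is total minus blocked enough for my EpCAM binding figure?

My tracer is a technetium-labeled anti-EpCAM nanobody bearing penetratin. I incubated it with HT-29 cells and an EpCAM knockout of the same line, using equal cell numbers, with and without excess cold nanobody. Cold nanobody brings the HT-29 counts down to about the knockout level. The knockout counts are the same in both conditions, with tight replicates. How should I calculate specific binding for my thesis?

Look first at whether cold nanobody changes binding on the knockout. You have done that, and it does not, so total minus blocked on HT-29 is the right calculation.

That comparison matters because a peptide-free competitor can sometimes remove part of a penetratin conjugate's binding from receptor-negative cells. When it does, the loss on positive cells may include background, and you would deduct the loss seen on the negative line. For your conjugate, that deduction is zero. Your blocked HT-29 wells also land at the knockout level, which supports effective competition and comparable backgrounds.

Convert the counts to percent of added activity for your standard cell number, then subtract the blocked HT-29 mean from the unblocked mean. For independent wells, square the two standard errors, add them and take the square root. If you also want the specific fraction, divide the difference by the unblocked mean.

Plot both knockout bars next to the HT-29 bars so that your examiners can see the control, and go ahead with the figure.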